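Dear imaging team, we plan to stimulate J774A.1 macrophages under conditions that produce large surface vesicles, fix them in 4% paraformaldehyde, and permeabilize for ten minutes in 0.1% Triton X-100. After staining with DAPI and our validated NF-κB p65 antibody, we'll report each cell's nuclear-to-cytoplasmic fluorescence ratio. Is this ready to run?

Thanks for checking. Whenever a sample is extracted before imaging, we ask what else might leave, since poorly anchored material can disappear unnoticed. Heart explant cultures probably suffer this when the enzyme that collects cells also takes the adhesive coating off the dish. On your macrophages, large vesicles detach at only 0.01% SDS plus 0.004% Triton. People counting them need 0.0015% SDS plus 0.0006% Triton, and can still lose about half.

That misleads only when the lost material belongs to the measurement, though. Your ratio comes entirely from the nucleus and cytoplasm of the cell body, where fixation crosslinks proteins in place. Paraformaldehyde followed by 0.1% Triton is a standard preparation for exactly this purpose, and gives the antibody access to the nucleus. Keep your ten-minute permeabilization, wash as you normally would, and book the microscope.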